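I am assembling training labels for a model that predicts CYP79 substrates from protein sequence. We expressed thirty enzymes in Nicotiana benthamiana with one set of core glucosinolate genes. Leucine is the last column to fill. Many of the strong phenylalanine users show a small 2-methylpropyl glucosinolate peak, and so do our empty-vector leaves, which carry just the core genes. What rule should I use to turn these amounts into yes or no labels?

The natural first move is to subtract the empty-vector mean and label anything near zero "no". That could teach your model false negatives. A strong phenylalanine user can eliminate the host's 2-methylpropyl background, so the small peak that remains may be wholly its own.

Add a control expressing CYP79A2, which is active on phenylalanine, keeping core genes and strain doses equal across treatments. Store unsubtracted amounts of every product with both controls and detection limits. If CYP79A2 lowers the peak, your blank is not constant. Check this directly, since the evidence for suppression is limited, and do not adopt CYP79A2 as the new blank.

Label significant excesses over empty vector "yes". Label control-sized peaks "unresolved" and withhold them from training. Where a productive enzyme keeps a peak that comparably active CYP79A2 removes, look for oxime formation in microsomes supplied only with leucine.

Before assigning any "no", try both core pathways, as the aromatic set can yield severalfold more leucine-derived product than the aliphatic set. Record the host and pathway with every label.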